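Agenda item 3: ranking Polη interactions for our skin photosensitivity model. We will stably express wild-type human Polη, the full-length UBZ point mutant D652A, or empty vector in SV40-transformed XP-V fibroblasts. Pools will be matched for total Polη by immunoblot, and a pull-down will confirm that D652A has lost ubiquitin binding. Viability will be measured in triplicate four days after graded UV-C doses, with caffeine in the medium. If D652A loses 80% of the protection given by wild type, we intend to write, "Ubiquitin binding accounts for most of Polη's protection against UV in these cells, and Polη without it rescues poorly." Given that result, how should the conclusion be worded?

Start by following the wild-type and mutant pools from construction to readout. They come from the same parental line and receive the same UV doses and caffeine. Pooling averages out integration sites, the immunoblot makes simple protein shortage unlikely, and empty vector defines zero protection. Caffeine increases dependence on Polη, and SV40 transformation alters checkpoints, but both apply throughout and merely set the conditions under which the result holds. Four-day viability mixes death with slowed growth, which is acceptable for a claim about protection.

Now look at how the two proteins differ. We intend one to be Polη with ubiquitin binding subtracted. What we actually have is Polη carrying an altered zinc finger, close to the sequences for nuclear import and PCNA binding. That altered domain could disturb its neighbours, lose another partner, or hold the enzyme in an unproductive state. The UBZ also supports Polη's own ubiquitination, so its regulation may change too. None of this is established here, but each possibility could give normal total protein, a negative pull-down and poor rescue. The planned controls would all pass.

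This matters because a protein with a damaged domain can work worse than one lacking the domain altogether. Polη has a separate catalytic core and contacts PCNA directly through its PIP motifs, so substantial protection without ubiquitin binding remains plausible. One substitution cannot exclude that. Nor is 80% a share that can be assigned to one interaction in a ranking, since disrupting each of several cooperating contacts could remove most of the protection.

Write: "At matched total Polη levels, D652A, which disrupts ubiquitin binding, lost 80% of wild-type protection against UV-C in caffeine-treated, SV40-transformed XP-V fibroblasts. This is consistent with a role for the UBZ, but other effects of the substitution may contribute, so it does not establish that ubiquitin binding accounts for most protection or is required for rescue." You can be confident in that wording, while the mechanism remains uncertain.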